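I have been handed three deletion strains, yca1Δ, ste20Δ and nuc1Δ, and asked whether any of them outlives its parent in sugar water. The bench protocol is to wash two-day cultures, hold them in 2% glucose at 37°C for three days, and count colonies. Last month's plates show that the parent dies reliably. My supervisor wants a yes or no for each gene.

I can't give a trustworthy no from 2% alone. That is 110 mM, killing levels off around 10 mM, and the excess can hide roughly thousandfold protection while the parent looks equally dead. Extra replicates won't reveal that.

I'll titrate the parent from 0 to 110 mM, since those figures rest on one background, and take the lowest dose giving full killing with countable colonies. Then I'll test every strain there and at 110 mM, comparing log10(mutant survival / parent survival) with confidence intervals. Rescue at only the lower dose gets reported as dose-dependent.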